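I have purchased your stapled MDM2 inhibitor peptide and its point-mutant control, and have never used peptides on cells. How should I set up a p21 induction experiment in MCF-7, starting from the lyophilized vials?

Warm both vials to room temperature, spin them down, and dissolve in DMSO to 10 mM, unless the datasheet specifies otherwise. Use net peptide content for the calculation, and freeze single-use aliquots.

Seed about 300,000 MCF-7 cells per well in six-well plates. Next day, treat with each peptide at 1, 3, 10 and 20 µM, diluting into warm medium and checking for cloudiness. Match DMSO at 0.2%, and include vehicle alone and 10 µM nutlin-3a.

Blot for p21, p53 and a loading control at 24 hours, or measure CDKN1A mRNA at 6 to 8 hours. Expect dose-dependent induction, with the mutant near baseline. A nonbinding control isn't necessarily harmless, so check that mutant wells look as healthy as vehicle. If they don't, compare the peptides at doses tolerated for both, and higher inhibitor doses with vehicle.

If only nutlin works, serum may be limiting peptide activity, so dose serum-free for four hours before restoring serum. If nutlin also fails, check your antibody and cells.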